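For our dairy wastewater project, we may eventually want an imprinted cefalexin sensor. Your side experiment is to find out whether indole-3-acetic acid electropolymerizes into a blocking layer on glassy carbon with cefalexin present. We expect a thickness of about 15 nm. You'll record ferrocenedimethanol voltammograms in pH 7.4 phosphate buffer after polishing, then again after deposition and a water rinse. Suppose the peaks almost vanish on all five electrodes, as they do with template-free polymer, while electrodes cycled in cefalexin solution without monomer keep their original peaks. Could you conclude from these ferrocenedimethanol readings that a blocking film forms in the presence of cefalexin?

I need to work out whether anything other than a deposited layer could make these peaks almost vanish. The claim is only that a blocking film forms with cefalexin present, so I don't need evidence of template incorporation or selective cavities.

My first thought is electrostatics. A polymer of indole-3-acetic acid may carry carboxylates at pH 7.4, and those could repel an anionic probe such as ferricyanide even with poor coverage. Ferrocenedimethanol is neutral before oxidation, however, and its fast electron transfer is fairly insensitive to the surface chemistry of carbon. Nearly eliminating its response should take a physical barrier. Sparse patches wouldn't do it, since diffusion to the exposed areas would sustain much of the current.

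Could the barrier be adsorbed cefalexin or its oxidation products, or could the cycling itself have spoiled the carbon? The electrodes cycled in cefalexin without monomer test both possibilities, and they keep their peaks. They also make a deteriorating probe solution an implausible explanation. Poor polishing would have shown in the initial voltammograms, and a bad connection is very unlikely to strike all five electrodes while sparing the controls.

Next I consider leftover monomer. Indole-3-acetic acid is a soluble anion at this pH, so I wouldn't expect it to survive a rinse and immersion in fresh solution as an almost impermeable coating. An insoluble oxidation product explains the result much better, and agrees with the behaviour of the template-free polymer. A compact, poorly conducting layer of about 15 nm could readily block this well, although these readings don't measure its thickness. Nor does strong blocking conflict with eventual imprinting, since I haven't attempted to extract the template.

I see little risk of misreading this result. Yes, I would conclude that indole-3-acetic acid forms a blocking film on glassy carbon in the presence of cefalexin, and I would run the experiment as planned.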